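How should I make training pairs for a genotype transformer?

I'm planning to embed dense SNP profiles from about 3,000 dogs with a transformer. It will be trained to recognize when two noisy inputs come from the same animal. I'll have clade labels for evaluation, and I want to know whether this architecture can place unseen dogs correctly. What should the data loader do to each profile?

A quick run with the customary token masking could lead you to blame the architecture for errors that come from the augmentation. In a small convolutional encoder, masking by itself yields about four times the held-out dog clade error that allele flipping does, and more aggressive masking won't catch up. Whether transformers behave the same way is an open question, so test that before judging yours.

Have the loader pick a new flip probability for every input, uniform between roughly zero and 0.99. Selected homozygous calls become heterozygous, while selected heterozygous calls become one of the two homozygotes, fifty-fifty. The small encoder copes with these wildly unnatural rates. Afterward, mask at a separately drawn rate from the same range, and represent missing as its own state.

Put a switch on each operation so you can run either one or both. Repeat all three configurations over several seeds, and predict each unseen dog's clade from its three nearest training embeddings. Make flipping your main augmentation if it outperforms masking beyond the run-to-run scatter. Failing that, take the configuration that works best for your transformer.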